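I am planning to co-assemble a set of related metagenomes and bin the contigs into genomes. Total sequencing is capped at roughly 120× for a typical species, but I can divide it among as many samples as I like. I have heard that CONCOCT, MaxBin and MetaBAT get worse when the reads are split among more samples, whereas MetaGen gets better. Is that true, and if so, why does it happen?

Yes. In simulated communities with total depth fixed, those three lose accuracy as samples become more numerous and shallower, while MetaGen gains it. Around 1× per sample, expect a gap of about 0.2 or more in adjusted Rand index.

The decline might come from logs, pseudocounts and Gaussian approximations behaving badly when coverage is almost nil, or from the programs coping poorly with many dimensions even at good depth. MetaGen fits raw counts with a multinomial mixture, and the likeliest reason for its gain is that each added sample offers another chance to tell species apart.

I would proceed as follows.

1. Provisionally choose 10–20 samples from contrasting conditions, giving 6–12× each.

2. Because labs have reached differing results, simulate a community like yours with realistic variation. Spread 120× over 5, 10, 20, 40 and 80 samples, using a few seeds, and compare your binner with MetaGen on precision, recall and adjusted Rand index. Do this for newer binners too. VAMB and SemiBin2 peak near 20 human gut samples, but that is with each sample's depth maintained.

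3. After co-assembly, map samples individually, since pooling removes their abundance patterns.

4. For many samples at 1–2×, preferably at least 10, fit the mixture. Let x_ij count reads from sample j on contig i. Form K starting bins by hierarchically clustering the top 10–30% of contigs by read count, using cosine distance.

5. Alternate between memberships, q_ik ∝ π_k ∏_j a_kj^x_ij, and updates to bin weights, π_k ∝ Σ_i q_ik, and sample proportions, a_kj ∝ Σ_i q_ik x_ij. Normalize each, continue until stable, and place contigs by highest membership.

6. Keep the K with the lowest BIC = −2 log L + K(P+1) log N, where L is the likelihood, P the sample count and N the contig count. Watch for merged strains and species that vary proportionally.

Unless your simulation points elsewhere, buy 10–20 deeper samples for an older binner, and use MetaGen if your question demands many shallow ones.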